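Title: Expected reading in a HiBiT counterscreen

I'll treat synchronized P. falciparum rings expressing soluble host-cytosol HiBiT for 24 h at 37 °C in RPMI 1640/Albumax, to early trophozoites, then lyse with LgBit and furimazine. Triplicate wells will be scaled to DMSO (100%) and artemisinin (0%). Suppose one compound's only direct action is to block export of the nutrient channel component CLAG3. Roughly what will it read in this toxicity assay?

It should read close to the DMSO control, roughly 100%, and so score as nontoxic.

The signal after lysis reports the total HiBiT the parasites have made, wherever it sits. It falls when a compound kills them, slows their growth or inhibits protein synthesis. Blocking CLAG3 export does none of these directly.

The indirect route worth considering is starvation, since CLAG3 contributes to the channel that brings nutrients across the red cell membrane. For that to lower the reading, the parasites would have to be limited by channel uptake for a substantial part of the 24 hours, and that is unlikely here. Rings have modest nutrient needs, and channel activity only becomes prominent as they mature into trophozoites, about when you lyse them. Standard RPMI 1640 also supplies key nutrients such as isoleucine well above plasma levels, so parasites tolerate considerably reduced channel activity in it. Dependence on CLAG3 shows mainly in media with lower, more physiological nutrient concentrations. In addition, the CLAG3 these rings use was made in the previous cycle and brought in at invasion, so some may already have been delivered before you add the compound.

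Treated parasites should therefore reach the early trophozoite stage with about the normal amount of reporter. Any late nutrient shortfall would cause a small dip at most, far from the artemisinin baseline, and the compound would pass this counterscreen.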